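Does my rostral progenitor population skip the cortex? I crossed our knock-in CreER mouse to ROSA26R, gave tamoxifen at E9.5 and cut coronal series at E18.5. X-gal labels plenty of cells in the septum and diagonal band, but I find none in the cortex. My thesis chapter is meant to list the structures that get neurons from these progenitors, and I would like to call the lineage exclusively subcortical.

Best answer: Your sections support the septum and diagonal band, but "exclusively" needs more work. A cortical descendant turns blue only if the reporter recombined and is still expressed.

1. Put your effort into recombination first. Given a suitable driver, ROSA26R labels most neurons of the adult forebrain. Establish that Cre is active in your progenitors before they would make cortical neurons. If the knock-in retains a neomycin cassette, remove it, since it can weaken labeling. Then compare E8.5, E9.5 and E10.5 pulses, each of which marks cells about 12 to 48 hours later. A day's delay can sharply reduce cortical label.

2. Since your claim rests on absence, set up separate crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The former locates progenitors and descendants. The latter misses progenitors but gives you a second reading of neurons. Labs get different results here: ROSA26R seems to leave some Fgf8-CreER and Fgf17-CreER neurons unstained even at E18.5, and nobody knows why. That qualitative evidence may not apply to your driver and cannot correct your counts, so check directly.

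3. Compare the crosses at E18.5 using the same tamoxifen regimen and section levels. Cortical label unique to Tau points to a ROSA26R false negative. Raise some Tau animals to about six weeks to identify mature subtypes.

4. Co-stain with subtype markers. Divide double-positive cells by reporter-positive cells for the lineage's composition, and by marker-positive cells for its labeled share of each subtype. Even scattered label may cover most of a rare subtype. Your best-labeled subtypes set a rough floor on recombination efficiency.

5. Investigate surprising label with no-tamoxifen controls and in situ hybridization for Cre.

If you must submit with the present data, write: "No cortical contribution was detected with this driver and ROSA26R after tamoxifen at E9.5."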